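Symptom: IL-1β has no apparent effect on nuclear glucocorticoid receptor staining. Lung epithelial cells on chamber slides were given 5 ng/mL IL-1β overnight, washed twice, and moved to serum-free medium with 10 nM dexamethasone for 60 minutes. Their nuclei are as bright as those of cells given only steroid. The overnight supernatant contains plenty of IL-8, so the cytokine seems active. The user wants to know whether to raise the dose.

**Likely cause:** The washes removed the cytokine. Inhibition seems to require both earlier exposure and continued signaling, so an overnight effect can be missing an hour after washout.

**Fix:** Before raising the dose, keep the pretreatment and include 5 ng/mL IL-1β in the dexamethasone medium. Expect nuclei about 30% dimmer than with steroid alone. Either exposure by itself should change little.

**Check:** Run steroid-only, pretreatment-only, co-treatment-only and continuous chambers together, washing all alike. The expected size may vary between cell lines, so interpret the washout result only once continuous exposure shows inhibition.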